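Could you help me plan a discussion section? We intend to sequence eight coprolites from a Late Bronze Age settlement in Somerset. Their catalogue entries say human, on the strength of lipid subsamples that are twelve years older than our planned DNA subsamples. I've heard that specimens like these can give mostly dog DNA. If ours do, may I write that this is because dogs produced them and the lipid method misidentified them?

The twelve-year gap matters, because subsampling, storage and handling may all differ between your analyses. Dog producers are one possible explanation, but eaten dog tissue, the surrounding deposit and later contamination are others.

Repeat the lipids on the same interior material that you sequence. That will show whether the methods themselves disagree. Shotgun sequence it with adjacent sediment and a blank, beginning at about 2–4 million reads, then compare dog and human counts and damage patterns.

Write that contamination is suggested if the dog reads are undamaged or the blank has similar levels. Write that the producer is unresolved if the sediment is equally rich in them. Damaged human reads with little dog support the catalogue, whereas too few host reads leave it dependent on lipids.

If damaged dog reads greatly exceed human reads and both controls, use this wording: "Lipids indicated a human source, whereas ancient DNA favoured a dog, although consumption of dog tissue is not excluded." List those specimens as possibly canine and remove them from your human totals.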